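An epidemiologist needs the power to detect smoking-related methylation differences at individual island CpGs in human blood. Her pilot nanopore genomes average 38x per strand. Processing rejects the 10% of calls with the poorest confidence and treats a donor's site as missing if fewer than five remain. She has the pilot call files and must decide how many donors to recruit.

Power depends on usable donors, and a donor contributes only where passing calls V reach five. Thus, at each site,

expected usable donors = recruits × P(V ≥ 5).

Mean coverage puts that probability near one. Yet rejection concentrates at particular, apparently mostly unmethylated, CpGs, removing perhaps a tenth of island sites. If a fraction d fails in everyone, average power cannot exceed 1 − d, however many enroll.

Because that tenth is poorly established, count pilot sites falling from at least five calls to fewer, by genomic context. Then simulate power from the observed island V values, including sites below five.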